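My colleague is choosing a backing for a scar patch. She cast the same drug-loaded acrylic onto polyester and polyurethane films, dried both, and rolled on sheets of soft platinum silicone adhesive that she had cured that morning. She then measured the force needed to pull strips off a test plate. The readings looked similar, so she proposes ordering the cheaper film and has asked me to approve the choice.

Curing silicone separately and laminating it is the customary way to protect the drug and catalyst, but it can leave a weak joint. The set gel probably lets go of acrylic as readily as it lets go of skin. If gel stayed on her plate, the readings describe the patch coming apart and cannot settle the backing choice.

She should inspect the plate, since this failure has only limited, qualitative support, and rebuild both versions with the silicone cured in place. Applied as a liquid, it can wet and anchor before setting.

Each acrylic coat must be even and hold less than 1% solvent. An hour at 80 °C is a reasonable first drying schedule. After cooling, she should knife on degassed 1:1 silicone at 15–20 mg/cm² and bake for 20 minutes at 80 °C. Coats near 10 mg/cm² may not cure reliably.

Any smearing calls for another look at dryness, thickness and cure. I would approve a backing after she repeats the comparison with strips that come away whole.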